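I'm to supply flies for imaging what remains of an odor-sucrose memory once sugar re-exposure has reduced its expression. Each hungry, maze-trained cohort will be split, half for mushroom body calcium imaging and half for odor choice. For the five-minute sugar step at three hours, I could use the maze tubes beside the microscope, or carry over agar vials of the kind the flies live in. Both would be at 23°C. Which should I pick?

The familiar worry is that imaging surgery will disturb behavior, but separate flies provide the two measurements. The less visible issue is that I am choosing the scene of an experience on grounds of convenience. A reward's power to change earlier learning may depend on that scene. If it does, every downstream measurement depends on my having picked one where the change actually happens.

Here the two choices are known to differ. Sucrose in maze tubes leaves odor approach undiminished, and sucrose in housing vials reduces it. With the tubes, I would be imaging an ordinary, fully expressed memory. At best the behavioral half would reveal that I had wasted the sessions. At worst I'd describe a calcium signal as surviving a devaluation that never took place. That would be easy to believe, because a learned response difference can persist in the output neurons even after effective re-exposure.

It is tempting to think that any container unlike the training one would serve. But vials remain effective for flies that learned in vials, so contrast with training isn't the deciding factor, and the real one is unknown.

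I'll carry over the vials and copy the housing faithfully, using the 25 ml size with 3 ml of 1% agar. Dried sucrose paper will line one set and plain paper the other. They must stay clear of the microscope's odor supply, since sugar paired with a novel odor leaves the memory protected. After five minutes in these unscented vials, the flies go back onto sugar-free agar, and I'll interpret the images once their siblings show reduced approach relative to controls.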